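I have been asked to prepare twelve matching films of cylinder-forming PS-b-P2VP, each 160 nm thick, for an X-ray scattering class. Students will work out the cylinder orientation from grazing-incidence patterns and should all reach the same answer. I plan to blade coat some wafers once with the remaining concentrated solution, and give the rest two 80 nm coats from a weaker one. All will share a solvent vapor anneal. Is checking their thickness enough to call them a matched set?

My plan contains two preparations, and equal thickness won't tell me whether they have the same structure. In PS-b-PMMA on a neutral surface, a single 160 nm blade coat gives randomly oriented PMMA cylinders, while two 80 nm coats give vertical ones. With polystyrene as the minority block, the cylinders stand up in one coat and lie down in two. Even 20 minutes at 250 °C leaves those differences in place. Each coat perhaps orders briefly as its own thin film and keeps that orientation when the two merge.

I have a different polymer and a solvent anneal, so I can't predict whether my two routes will differ, or in which direction. If they did, students would get conflicting patterns from supposedly identical samples. I should find out before coating all twelve.

First I'll make three small films by each route, using the same polymer lot and wafer treatment. I'll measure the twice-coated ones after each pass, to check that the second application leaves the first largely in place.

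Next I'll adjust the blade speed or concentration until both routes give a measured total of 160 nm. Otherwise I couldn't separate an effect of recoating from an effect of thickness.

Then I'll anneal all six together, with exactly the vapor treatment intended for the class. I'll cleave them and compare cross-sections by electron microscopy, following the cylinders from the wafer to the free surface. A top view would hide most of the material that the students will be probing.

If the structures match, I can use both solutions for this particular recipe. If they differ reproducibly, I'll pick the route with the clearer orientation for teaching, write its coat count into the preparation sheet, and mix enough solution to make all twelve that way.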